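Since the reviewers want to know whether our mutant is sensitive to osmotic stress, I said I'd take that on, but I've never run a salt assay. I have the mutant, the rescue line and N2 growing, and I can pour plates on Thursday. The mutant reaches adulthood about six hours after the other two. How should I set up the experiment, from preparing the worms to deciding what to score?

I'd score survival of young adults on high-salt NGM.

- On Thursday, pour plates with 51 (standard), 200, 400 and 500 mM NaCl. Dry them equally, seed with concentrated OP50 and keep them bagged, since evaporation raises the salt concentration.
- Synchronize by two-hour egg lays, starting the mutant six hours early. Grow at 20°C without starvation, pick L4s by vulval shape and test 24 hours later.
- Use three coded plates of 30 worms per strain and concentration.
- Score touch response at 24 hours, recording missing worms separately. Let motionless animals recover on normal NGM for a few hours before calling them dead, because salt also paralyzes.

Treat this as a pilot, then run three independent repeats at the highest concentration most N2 survive. Sensitivity should show as lower mutant survival that the rescue restores.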